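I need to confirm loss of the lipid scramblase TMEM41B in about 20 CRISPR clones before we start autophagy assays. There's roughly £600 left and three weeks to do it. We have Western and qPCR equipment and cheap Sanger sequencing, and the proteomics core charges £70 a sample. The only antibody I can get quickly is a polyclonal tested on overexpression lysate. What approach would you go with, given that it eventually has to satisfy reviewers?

I'd genotype all 20 by Sanger, then spend the proteomics money on the best three. Defined alleles, peptide loss and a rescue make a strong case without depending on that antibody.

1. This week, ask the core whether £70 covers targeted measurement (PRM), and send parental cells first. TMEM41B is small and hydrophobic, so they may need a membrane fraction. You want two or three reliably detected unique peptides, ideally including one downstream of the cut.

2. Meanwhile, amplify 500 to 700 bp around the cut from every clone and the parent. Sequence and analyse with ICE or TIDE, allowing about £150. Keep clones with only frameshift alleles, and freeze them early.

3. In week two, resolve ambiguous favourites by sequencing cloned PCR products. Two different frameshifts are reassuring in a diploid line, whereas an apparently homozygous one can hide a large deletion. Check those by genomic copy-number qPCR.

4. By the end of that week, submit three clones and another parental sample. Including the pilot, that's £350, leaving about £100 for primers and repeats. Ask for the detection limit, so you can state how much protein could remain.

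5. In week three, blot LC3 and p62 in fed and starved cells, with and without 100 nM bafilomycin A1 for two hours. Expect accumulation and reduced flux, but choose clones by genotype to avoid circular reasoning.

Before publication, show the phenotype in at least two independent clones and rescue it with guide-resistant TMEM41B. Keep an unedited clone as a control too.

I'd skip the polyclonal initially, since detecting overexpressed protein says little about endogenous sensitivity. If the core can't see TMEM41B in the pilot, put the remaining money into the antibody and test parental against knockout membranes, unboiled. Split each between room temperature and 37°C for 45 minutes in sample buffer, since even mild warming can cost a very hydrophobic protein its band. Should that fail too, complete genotypes plus rescue are commonly accepted. RT-qPCR is only supporting evidence, because frameshifted transcripts can escape nonsense-mediated decay.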